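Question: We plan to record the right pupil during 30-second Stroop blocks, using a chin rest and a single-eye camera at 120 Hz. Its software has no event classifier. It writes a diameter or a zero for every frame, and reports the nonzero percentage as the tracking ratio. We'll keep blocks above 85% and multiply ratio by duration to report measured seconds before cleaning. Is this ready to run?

Best answer: Turning a vendor's percentage into recording time calls for a look at its definition, because a percentage that pardons certain gaps overstates what was captured. SMI's ratio, for instance, pardons blinks, apparently of any length, so long dropouts can hide there and a 98% trial can lack over a third of one eye's data.

For that to happen, something has to label gaps and then exempt them. Your software labels nothing. A frame without a pupil is a zero whether the person blinked or turned away, and every zero lowers the score. A ten-second dropout would pull a block down to about 67% at best, and you'd reject it.

Your ratio already is the measured coverage of the eye you're analyzing. Run the plan as written, and multiply by 30 seconds.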